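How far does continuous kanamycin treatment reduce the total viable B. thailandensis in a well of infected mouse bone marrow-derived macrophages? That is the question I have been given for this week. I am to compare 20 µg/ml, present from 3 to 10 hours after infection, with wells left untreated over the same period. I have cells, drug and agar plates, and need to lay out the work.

Seven hours of low-dose kanamycin makes me pause. In these macrophages it lowers Burkholderia recovery even though it hardly kills in medium alone. That causes trouble when someone wants to know how well two species withstand the cells: the more sensitive species looks worse, although both multiply similarly without the drug. For that question I would wash it out.

But I have been asked what continuous treatment does. Any drop caused by kanamycin is the very quantity I want, and removing it would remove the experiment. The ordinary treated-versus-untreated design is right.

First I'll seed matched wells for a baseline and both arms, and infect them for an hour at one bacterium per macrophage. All will get two hours of 500 µg/ml kanamycin and a thorough wash, so the arms share a starting point. At 3 hours I'll harvest the baseline wells, then give half the rest 20 µg/ml and the other half plain medium.

At 10 hours I'll collect each supernatant, lyse the cells, and plate dilutions of both fractions. After correcting for dilution and volume, I'll add the two counts to get viable bacteria per well. Dividing the treated total by the untreated total gives the fraction remaining, and one minus that fraction gives the reduction.

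Those totals won't tell me where the drug acts. Entry into macrophages is the likely route, though suppression of free or surface-attached bacteria is also possible. Either belongs in the answer to this question, so I'll describe the result as a change in total viable bacteria under treatment.

The kanamycin stays in the treated wells for the full seven hours.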